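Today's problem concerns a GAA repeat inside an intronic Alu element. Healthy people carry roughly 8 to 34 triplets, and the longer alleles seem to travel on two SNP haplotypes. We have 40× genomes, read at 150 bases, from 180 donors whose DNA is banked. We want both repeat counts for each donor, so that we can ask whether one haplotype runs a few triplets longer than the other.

You might think that an allele that fits in a read is easy to size. But count the reads that cross it: about (C/2) × (R − L − 2F)/R, for depth C, read length R, repeat length L and required flank F. Take 32 triplets, an adjoining 16-base homopolymer and 10-base flanks, and you get two or three reads, before the Alu makes any of them hard to place. Standard callers can disagree with long-read amplicons in most carriers of longer alleles. That evidence comes from one locus, but those are precisely the donors we care about.

So use the genomes to assign haplotypes and choose donors, then sequence long-read amplicons from everyone you compare. Why everyone? Because a missed allele looks like a tidy homozygote.

Amplify from unique flanks, collect around 3,000 nanopore reads through the repeat per donor, and run TRGT with fixed boundaries. Depth won't remove basecalling bias, so keep one model throughout, and size a subset by capillary electrophoresis before you call any count exact.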